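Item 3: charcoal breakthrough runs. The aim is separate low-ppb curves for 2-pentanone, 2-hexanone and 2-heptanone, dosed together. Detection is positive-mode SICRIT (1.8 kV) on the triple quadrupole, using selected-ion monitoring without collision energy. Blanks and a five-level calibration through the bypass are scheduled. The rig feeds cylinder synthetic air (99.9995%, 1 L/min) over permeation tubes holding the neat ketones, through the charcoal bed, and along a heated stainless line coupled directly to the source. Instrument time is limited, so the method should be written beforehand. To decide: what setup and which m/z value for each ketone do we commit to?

The three ketones have nominal masses of 86, 100 and 114, so protonation would put them at m/z 87, 101 and 115. In a plasma source, however, protonation depends largely on water, which supplies the hydronium clusters. This rig delivers essentially dry cylinder air, the permeation tubes add no water, and the direct coupling excludes room humidity. The charcoal may strip out what little moisture remains. Under those conditions, species such as NO+, O2+ and ozone can play a larger part, giving adducts, fragments and oxidation products.

Imagine getting three tidy curves on those channels. The homologues are 14 mass units apart, and adding oxygen while losing two hydrogens also adds 14. An oxidized pentanone ion could therefore appear at 101, and an oxidized hexanone ion at 115. Since pentanone should break through first, it could masquerade as early hexanone breakthrough. With no chromatography or fragmentation, nothing would distinguish them. Blanks contain no ketone to reveal this, and a mixed calibration could look perfectly linear because all three concentrations rise together.

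Now imagine seeing almost nothing. That could mean excellent retention, or that the ion current sits at unmonitored masses. The bypass calibration would expose the latter, but only after the booked time had begun. Wall losses are less worrying with a heated line and compounds this volatile. Supplying water addresses both ionization risks, provided it enters after the charcoal, where it cannot alter adsorption.

I would commit to m/z 87, 101 and 115 for pentanone, hexanone and heptanone respectively, with a constant stream of humidified clean air added just before the source, downstream of where the bed and bypass lines rejoin. Calibrate with that stream running so that its dilution is included. At the start, pass each ketone alone through the bypass for a brief full scan. If each gives its protonated ion with negligible signal in the other channels, proceed. If not, raise the humidity and correct any remaining overlap using those single-compound responses.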